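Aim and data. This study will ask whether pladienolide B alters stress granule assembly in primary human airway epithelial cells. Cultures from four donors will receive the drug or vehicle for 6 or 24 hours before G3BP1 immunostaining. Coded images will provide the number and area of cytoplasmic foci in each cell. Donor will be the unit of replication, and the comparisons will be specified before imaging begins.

Each group will be divided between no stress and arsenite (0.25 mM, final 30 minutes). The primary comparison will be drug versus vehicle under arsenite, within donor, for percentage positive and granule area. Unstressed cultures alone would conceal suppression, which is nearly complete in U2OS cells after prolonged pladienolide B.

Foci induced by drug alone may be noncanonical. They will be classified from eIF3b, eIF4B and RPS6 staining together with separate cycloheximide (100 μg/ml, 30 minutes) and ISRIB (5 μM pretreatment) tests, against arsenite controls.

This design is not certain to yield a full answer. It can detect suppression or lookalike puncta but cannot explain them, and neither effect is established in primary cells. It also requires most control cells to respond, so a pilot will set the arsenite dose. Confirmation by SF3B1 knockdown and thapsigargin is workable, but is not proven superior to alternatives and cannot establish the drug's mechanism.

Consistently fewer or smaller granules will be reported as suppression. Unchanged granules without drug-induced foci will be reported as no detectable effect under these conditions.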